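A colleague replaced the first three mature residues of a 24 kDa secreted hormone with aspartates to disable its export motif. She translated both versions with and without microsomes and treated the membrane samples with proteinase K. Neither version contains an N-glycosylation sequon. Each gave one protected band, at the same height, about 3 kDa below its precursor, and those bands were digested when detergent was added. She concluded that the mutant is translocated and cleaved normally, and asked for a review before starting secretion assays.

Most people would first compare the protected product with the precursor, and here that is right. Extra standards matter when acidic residues lie between the cleavage site and a closely following sequon, where they can prevent glycosylation despite normal cleavage. Labs report mixed results on that effect, so such mutants need their own glycosidase check. Her hormone has no sequon and therefore no N-glycan to lose. Protection shows that it entered the microsomes, and the matching drop in size supports normal cleavage. She should go ahead with the secretion assays.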